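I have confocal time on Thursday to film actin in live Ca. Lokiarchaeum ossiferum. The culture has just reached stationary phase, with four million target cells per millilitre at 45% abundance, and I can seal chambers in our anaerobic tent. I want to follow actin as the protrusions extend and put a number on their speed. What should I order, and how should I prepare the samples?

Most people would reach for FastAct_X, since it suits rapid actin turnover in eukaryotes. In your species, however, it gives hardly any signal, and neither does SiR-actin. Order the original SPY650-FastAct, which labels both bodies and active protrusions. Add it to the culture at 1:1,000, seal anaerobically on uncoated glass, and wait at least three hours before exciting at 640 nm. Expect labelled protrusions to extend at roughly half speed, though that estimate is loose. Take your number from an unstained chamber of the same culture, filmed by differential interference contrast, and compare the two.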